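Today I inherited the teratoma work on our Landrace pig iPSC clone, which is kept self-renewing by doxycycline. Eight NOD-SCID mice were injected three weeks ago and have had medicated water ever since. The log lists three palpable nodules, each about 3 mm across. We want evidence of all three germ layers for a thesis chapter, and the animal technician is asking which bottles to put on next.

The natural move is to call these engrafted and give plain water for a month. But they may still need the transgenes, and withdrawal could cost most of their volume within a week. At 3 mm, I have nothing to spare. I will continue doxycycline until each nears 10 mm, welfare permitting, then stop and collect after seven days, when three-lineage markers can already show. Because that timing is poorly established, I will check diameters daily and collect at once if one halves or sinks to 5 mm.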